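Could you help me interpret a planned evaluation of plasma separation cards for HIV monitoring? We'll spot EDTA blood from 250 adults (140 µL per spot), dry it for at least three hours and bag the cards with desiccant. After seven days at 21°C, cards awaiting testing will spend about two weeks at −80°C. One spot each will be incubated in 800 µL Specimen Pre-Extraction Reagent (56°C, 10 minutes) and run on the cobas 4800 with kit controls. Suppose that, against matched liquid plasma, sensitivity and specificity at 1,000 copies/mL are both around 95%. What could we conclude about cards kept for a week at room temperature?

Let's follow the RNA. The card holds back blood cells, so we largely avoid the cell-associated HIV nucleic acid that inflates results from whole-blood spots. The plasma then dries, spends a week at 21°C and is frozen before testing. Our comparison with liquid plasma covers that whole journey.

Could the freezer step distort it? Freezing and thawing damage samples mainly through ice formation and nuclease activity in the thawed liquid, and a desiccated spot has little water for either. To reclassify many patients, we would need a shift of perhaps a few tenths of a log, as a rough estimate. Two weeks at −80°C and one thaw should do much less, provided we let the bags warm before opening them. Freezing also cannot restore RNA lost during the first week, so it is unlikely to flatter the cards.

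We might also ask whether one spot holds enough plasma. The small input does make results noisier near 1,000 copies/mL, but that cost is already included in our 95% figures. It would matter more in a population with many viral loads close to the threshold.

So we can conclude that cards kept with desiccant for a week at 21°C classify patients well at 1,000 copies/mL with this workflow, missing about one in twenty above the threshold and wrongly flagging about one in twenty below it. The frozen interval does not undermine that reading. It applies to EDTA blood under these storage conditions, and hot, humid transport would need its own evaluation.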